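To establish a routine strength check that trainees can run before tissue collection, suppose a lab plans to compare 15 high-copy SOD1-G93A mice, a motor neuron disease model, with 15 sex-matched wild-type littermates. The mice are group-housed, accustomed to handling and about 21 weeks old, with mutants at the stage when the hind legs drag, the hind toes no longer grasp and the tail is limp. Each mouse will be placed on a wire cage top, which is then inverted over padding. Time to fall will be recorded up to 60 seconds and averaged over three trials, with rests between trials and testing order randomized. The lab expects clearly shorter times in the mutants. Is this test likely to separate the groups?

Let's picture what a mouse has to do when that lid turns over. It must carry its whole weight by gripping the wire, normally with all four feet. A healthy animal at 21 weeks should manage much or all of the minute. These mutants can't grasp with their hind toes, so everything falls on the forelimbs, which are probably weakening too. I'd expect them to drop within seconds.

Could a weak mouse stay up anyway? It might anchor itself with its hind feet or brace with its tail, but dragging legs and a limp tail leave little scope for either. A leg could snag by chance, though that would have to happen repeatedly in many animals to erase the difference. The mutants will probably be lighter, which helps with hanging, but even losing a quarter of their weight would leave each of two working limbs carrying half as much again as each of four did.

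What about the controls falling early? A heavy male might, and some mice let go deliberately or when flustered. These are used to handling, though, and the groups are sex-matched. Even if controls averaged only 35 seconds and mutants 10, with a standard deviation of 15 seconds, fifteen per group would show that comfortably. The 60-second cap hides differences among strong mice, but it can't hide a gap like that. Rests and randomized order take care of accumulated fatigue and time of testing.

I suppose short times could also reflect poor coordination or motivation, which would matter if we were trying to identify a subtle early deficit. Here the animals have visible paralysis, and the loss of grip is just what the check is meant to register.

That leaves the practical point that high-copy mutants at this stage are close to their humane endpoint and can decline within days. I'd have trainees confirm on the day that each mouse can still right itself and hasn't met the lab's endpoint criteria before it goes on the lid.

So yes, I'd expect the test to separate the groups clearly, and I'd run it as planned.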